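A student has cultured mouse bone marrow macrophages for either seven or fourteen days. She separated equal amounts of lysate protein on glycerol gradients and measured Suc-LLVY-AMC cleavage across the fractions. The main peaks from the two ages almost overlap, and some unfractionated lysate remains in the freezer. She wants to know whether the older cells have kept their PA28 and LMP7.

Fluorescence adds up cleavage by every particle in a fraction. Particles lacking PA28 can sustain almost the whole peak, and cores lacking LMP7 incorporate β5, which also cuts this substrate. Matching peaks can therefore come from different compositions.

It follows that she must blot both lysates for PA28β and LMP7 and judge retention from the bands. Results elsewhere are mixed, with LMP7 loss linked to lower, unchanged or higher cleavage for unknown reasons. She should run wild-type, PA28-knockout and LMP7-knockout cells through her own procedure to learn what its peak can detect.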